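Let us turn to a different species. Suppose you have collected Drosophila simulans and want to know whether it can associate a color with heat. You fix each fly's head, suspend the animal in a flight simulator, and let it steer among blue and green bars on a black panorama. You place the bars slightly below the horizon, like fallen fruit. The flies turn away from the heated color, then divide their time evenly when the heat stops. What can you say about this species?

You can say very little yet. In melanogaster, that same display can give essentially no memory. The flies tell the colors apart and dodge the heat, so everything seems to work. Yet on black, memory depends on where the image falls on the retina, for reasons we do not understand.

So lift the bars until their centers are twenty degrees above the eye's equator. Multiply the cylinder's radius by the tangent of that angle, and you get a height of 0.364 radii. Then level each head under a scaled eyepiece, because every degree of upward pitch lowers the frontal image by about a degree.

Now, twenty degrees comes from young females of a single strain in one apparatus. For simulans, it is only a first guess. Try separate groups every ten degrees from minus twenty to plus thirty. With the heat off, take safe time minus punished time and divide by total time. Compare the groups with a Kruskal-Wallis test, and repeat the best position with new animals. Only then should you judge the species.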